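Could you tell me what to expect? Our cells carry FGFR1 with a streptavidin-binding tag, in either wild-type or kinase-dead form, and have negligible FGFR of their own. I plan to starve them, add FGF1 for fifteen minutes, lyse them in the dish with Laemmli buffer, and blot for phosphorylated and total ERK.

That tag usually means beads, and a support can contribute signal by holding the molecule being measured. Some membranes used to catch protein-linked RNA, for instance, also keep unlinked RNA, for unknown reasons. In FGFR1 pull-downs, FGF1 can cling to streptavidin-agarose and make inactive receptors seem to bind, which is why those start with FGF2.

For that to happen, ligand has to meet resin. Your samples go straight from dish to gel, so it never does.

Go ahead with FGF1. Load equal amounts, and compare each line with its unstimulated sample, dividing phosphorylated ERK by total ERK. Expect a clear rise with wild-type receptor and little or none with the kinase-dead form.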